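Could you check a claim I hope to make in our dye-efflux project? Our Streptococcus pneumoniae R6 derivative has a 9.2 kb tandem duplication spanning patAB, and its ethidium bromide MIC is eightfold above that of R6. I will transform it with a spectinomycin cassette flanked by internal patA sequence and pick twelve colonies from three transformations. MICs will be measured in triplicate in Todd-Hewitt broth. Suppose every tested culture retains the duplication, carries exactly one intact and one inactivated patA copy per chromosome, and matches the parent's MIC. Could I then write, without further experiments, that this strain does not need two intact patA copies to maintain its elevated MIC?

The proposed statement denies a requirement, so it needs only a sound example of the strain keeping its MIC with one intact patA copy. The main threat is that tandem repeats can collapse, amplify or restore a disrupted allele during growth. Here the stated genotype applies to every tested culture, which excludes a hidden second intact copy.

The two copies need not be equivalent. A duplication junction can place one behind a stronger promoter, and the insertions might all lie in the quieter copy. That would undermine a claim that either copy suffices. It leaves the proposed claim intact, because resistance sustained by one particular copy still does not require two. Similarly, another resistance mutation shared by parent and transformants would change the explanation for the high MIC without making the sentence false.

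Besides losing a patA copy, the transformants have gained a cassette and undergone selection. A compensating mutation is implausible across twelve colonies from three transformations, particularly as selection used spectinomycin rather than ethidium. Polarity on the adjacent patB would tend to lower resistance. Transcription out of the cassette could raise patB expression, but PatB works with PatA, and boosting the intact patA enough to conceal a loss would require substantial readthrough across most of a 9.2 kb repeat. An exact compensation of that kind is remote.

Finally, twofold dilutions can miss a small change in efflux. The claim concerns the MIC, however, and an eightfold elevation spans three dilution steps. Triplicate agreement with the parent in the same broth adequately shows that the elevation persists.

Yes. Given those results, it can be written with high confidence, and without further experiments, that this strain does not need two intact patA copies to maintain its elevated ethidium bromide MIC.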